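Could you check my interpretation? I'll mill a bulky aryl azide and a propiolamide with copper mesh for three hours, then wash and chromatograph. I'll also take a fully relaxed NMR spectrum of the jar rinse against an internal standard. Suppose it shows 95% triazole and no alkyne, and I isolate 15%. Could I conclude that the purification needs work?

Most people would question the integrals, but full relaxation and an internal standard make an error that large implausible.

A poor yield from hindered partners after a short run does suggest another problem, since a slow process interrupted early looks like one that cannot work. With bulky pairs on mesh, three hours without sodium ascorbate can give a small fraction of what eight hours with it delivers.

That explanation, however, requires an unfinished reaction. In your supposed result, the alkyne is gone and nearly all of it has become triazole. Neither further milling nor more active copper could supply the missing product, because it was already made.

So yes, the loss would lie in isolation. Keep your milling conditions, and look for the triazole in the washes and on the column.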